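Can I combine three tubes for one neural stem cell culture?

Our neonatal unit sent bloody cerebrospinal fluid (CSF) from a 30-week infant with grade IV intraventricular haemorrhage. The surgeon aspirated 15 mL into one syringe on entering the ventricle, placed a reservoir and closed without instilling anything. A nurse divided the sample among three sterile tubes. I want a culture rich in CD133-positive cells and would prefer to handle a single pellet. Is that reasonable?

Best answer: Yes, combine them. Pooling becomes a concern when the ventricles have been irrigated, because wash fluid grows cultures with a much smaller share of CD133-positive cells than the undiluted CSF drawn beforehand. In that case, you would culture the first draw alone.

Your surgeon instilled nothing, and all three tubes came from one aspirate, so they hold the same undiluted fluid. Spin it together at 370 × g for 10 minutes, resuspend the pellet in neural stem cell medium and plate on a coated surface as usual.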